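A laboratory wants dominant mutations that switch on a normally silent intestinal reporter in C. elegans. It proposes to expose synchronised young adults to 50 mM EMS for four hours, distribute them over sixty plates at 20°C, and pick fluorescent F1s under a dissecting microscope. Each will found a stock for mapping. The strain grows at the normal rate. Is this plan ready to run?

The design takes one tissue as evidence of what another carries, in the first generation after mutagenesis. That is safe only if the mutation existed before the two lineages parted. A DNA lesion, however, need not cause a copying error at its first opportunity, and an error made later belongs to just one branch of the cell lineage.

In this case the branches are intestine and germline. Lesions in an adult's gametes can enter the embryo unresolved, and probably yield animals that glow but lack mutant germ cells. The F1 count would suggest a productive screen, while most of the resulting stocks would be dark.

The plan therefore needs one amendment: parents for a dominant F1 screen should receive EMS at about L2. Let bleached eggs hatch overnight without food, then feed for 16–24 hours at 20°C. Anything from L1 to L3 is acceptable, but a pale vulval crescent marks an L4, which is later than ideal. Inspect the plates repeatedly through the brood, and regard only one line per plate as independent. Before mapping, divide the number of candidates with fluorescent F2 by the number that were fertile. If this fraction is low, treat earlier.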